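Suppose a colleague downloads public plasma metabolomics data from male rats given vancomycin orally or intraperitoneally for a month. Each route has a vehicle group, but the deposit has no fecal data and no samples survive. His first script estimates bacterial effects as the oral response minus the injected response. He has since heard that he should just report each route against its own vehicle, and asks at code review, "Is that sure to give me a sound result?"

Yes, as a description of what each route does to plasma. Those contrasts make no assumption that injection spares the gut, though they do not isolate a bacterial share.

His script does make that assumption. Repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid in male rats, through either bacteria or the host, and nobody has settled which. If bacteria are responsible, subtraction discards real microbial signal. Without fecal drug and bacterial measurements, he cannot justify that baseline. He should delete the subtraction and show the two vehicle contrasts side by side.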